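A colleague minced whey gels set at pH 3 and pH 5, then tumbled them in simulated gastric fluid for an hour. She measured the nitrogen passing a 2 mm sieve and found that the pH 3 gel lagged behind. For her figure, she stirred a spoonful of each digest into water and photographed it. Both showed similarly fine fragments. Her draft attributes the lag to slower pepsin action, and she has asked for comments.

Stirring into water may have erased the explanation. Minced pH 3 whey gel is sticky and can form clumps that survive tumbling and stay on the sieve, while equally fine pH 5 mince passes. Pour a parallel digest gently into a dish and photograph it immediately, undiluted. Measure pieces that move together as one object, and report the share of particle area in objects wider than 2 mm. Only then disperse it and photograph again. Large objects that fall into passable fragments point to clumping. This paired imaging is untested, so pilot it on replicate tubes.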